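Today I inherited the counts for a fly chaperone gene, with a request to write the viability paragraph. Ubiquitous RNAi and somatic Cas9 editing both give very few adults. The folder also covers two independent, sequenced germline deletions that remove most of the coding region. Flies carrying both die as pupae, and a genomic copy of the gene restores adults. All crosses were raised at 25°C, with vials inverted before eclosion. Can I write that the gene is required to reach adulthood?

I would hesitate if the hairpin and guides were all I had. Death is a generic outcome, and two reagents can cause it through separate artifacts even when a gene is dispensable. But this folder includes inherited nulls that die without either reagent, and putting the gene back rescues them. The requirement has been tested directly, so I can do the ordinary viability analysis.

First, I'll write out each cross and its Mendelian expectation. For two balanced deletion stocks, with balancer homozygotes dying, one third of adults should carry both deletions if the gene is dispensable. That is one null for every two balanced siblings.

Second, I'll tabulate adults by genotype, keeping replicate crosses visible. The vials were inverted, so I can include any weak adults that would otherwise have disappeared into the food. I'll use the pupal records to state when death occurs.

Third, I'll calculate relative viability as twice the null count divided by the balanced sibling count. I'll test the null fraction against one third with an exact binomial test and report its 95% confidence interval. I'll show the control crosses alongside, since balancers can reduce survival themselves.

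Fourth, I'll compare nulls with and without the genomic copy, using the expected proportions for that cross, and state how complete the rescue is.

Fifth, I'll write the paragraph with the deletions and rescue first, followed by the RNAi and somatic editing as consistent observations. I don't need to build stocks carrying those reagents in the null background. That experiment separates artifacts from genetic compensation when nulls are unexpectedly healthy, and these nulls die.

My conclusion will be that the gene is required for survival to adulthood at 25°C. I can draft it today from the existing counts.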